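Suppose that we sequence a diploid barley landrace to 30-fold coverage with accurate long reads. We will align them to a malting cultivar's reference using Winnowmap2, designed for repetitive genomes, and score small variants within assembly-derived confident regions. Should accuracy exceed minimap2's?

This analysis treats each disagreement with a template as a discovery. Whenever observations can be wrongly paired with a template, ordinary material generates such discoveries. In daily images of developing mouse brain, a synaptic spot that merely moves is scored as one lost and another formed.

Here, landrace sequence missing from the cultivar may align confidently to related repeats, even inside confident regions, inflating the variant count. In maize, this costs more accuracy than polyploidy does in other crops.

Suspect a lower F1, the combined precision and recall score, from Winnowmap2. It ties minimap2 in humans but trails in divergent plants, on limited evidence that excludes barley. Start with minimap2 and benchmark both. Simulate 10-fold and 30-fold reads from the landrace assembly, then rerun with only those originating mostly in regions that align one-to-one with the reference. If misplacement is responsible, precision should recover.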